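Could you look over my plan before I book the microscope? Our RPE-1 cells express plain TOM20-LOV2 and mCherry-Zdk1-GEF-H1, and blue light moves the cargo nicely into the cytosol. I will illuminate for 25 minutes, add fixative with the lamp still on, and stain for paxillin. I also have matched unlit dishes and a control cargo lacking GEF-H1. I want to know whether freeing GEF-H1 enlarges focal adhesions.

Go ahead with the constructs you have. That anchor causes trouble when cargo must return to mitochondria, because it tends to aggregate and can recapture poorly despite good release. You fix with the lamp on, so your result never depends on recapture, and the plain anchor is sufficient.

Confirm release in the lit dishes, and keep the unlit ones away from blue light until fixed. Segment paxillin identically throughout, calculate mean adhesion area per cell, and compare the light-dependent change with that of your control cargo across independent experiments.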